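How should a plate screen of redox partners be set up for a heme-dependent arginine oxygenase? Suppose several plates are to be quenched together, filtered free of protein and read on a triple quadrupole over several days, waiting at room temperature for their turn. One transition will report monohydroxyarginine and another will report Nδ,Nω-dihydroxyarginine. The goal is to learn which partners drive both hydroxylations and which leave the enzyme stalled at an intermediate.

This layout confounds the redox partner with its place in the queue. At room temperature, these quenched mixtures lose their entire dihydroxyarginine content within a week, and their overall monohydroxy signal rises. A good partner read late can therefore look as though it stalls. Wells without enzyme will not flag the fault, since they have no dihydroxyarginine in them. Work through the following steps before committing the plates.

1. Replace the single monohydroxy transition. The Nδ and Nω isomers elute together but fragment differently, so use synthetic standards to set up and calibrate a diagnostic transition for each.

2. Prepare a pilot reaction that yields the dihydroxy product. Quench and filter it exactly as in the screen, then mix in an internal standard to compensate for drift and solvent loss.

3. Distribute the filtrate into sealed replicate wells, using unpierced wells for every reading.

4. Read all three analytes directly after filtration, after a room-temperature wait equal to the incubation, and after one week.

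5. Compare each isomer's normalized increase during the shorter wait with its level at the first reading. Give this the greatest weight, as a week's accumulation cannot show what happens on the timescale of an assay.

6. Where an isomer increases enough to account for its initial level while dihydroxyarginine drops, do not score it as a stalled intermediate. Where it does not, take early reaction samples and see whether it precedes the dihydroxy product. Leave a minor isomer unassigned in the meantime.

7. If the pilot changes on standing, start by trying staggered reactions that give every well the same short wait. Place a reference partner at intervals through the run to see whether its product ratio holds steady. Should you prefer chilling or another quench, repeat the pilot under those conditions before relying on them.

Run only as many wells at once as the instrument can read promptly, and rank the partners from those readings.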